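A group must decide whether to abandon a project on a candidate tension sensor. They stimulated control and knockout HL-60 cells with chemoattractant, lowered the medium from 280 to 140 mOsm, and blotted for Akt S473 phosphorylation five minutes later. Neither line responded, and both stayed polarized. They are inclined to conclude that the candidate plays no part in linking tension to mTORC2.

**1. Do these blots eliminate the candidate?**

No. Cells can compensate for twofold dilution, so the sensor may have had nothing to detect.

**2. What must precede the decision?**

Titrate toward 70 mOsm at constant chemoattractant, measuring tether forces in both lines before and five minutes after dilution, cell by cell. Repeat the blots at the mildest dose that dependably raises force, and confirm by substrate stretch.

**3. Why not simply adopt 70 mOsm?**

A gentler dose might suffice. Evidence is sparse and varies by laboratory, so they should locate their own threshold.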